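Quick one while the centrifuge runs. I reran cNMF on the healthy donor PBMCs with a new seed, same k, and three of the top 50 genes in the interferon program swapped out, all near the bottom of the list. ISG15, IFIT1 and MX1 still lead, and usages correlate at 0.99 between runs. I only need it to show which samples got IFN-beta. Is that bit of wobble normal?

Yes, that's normal, and your result is fine to use. cNMF starts from random initializations, and although the consensus step removes most of the variation, a little remains. Genes near rank 50 usually have almost identical scores, so tiny shifts move them across the cutoff. With 47 of 50 genes retained, ISG15, IFIT1 and MX1 still leading, and usages correlating at 0.99, you have a very stable program. There's no need for more seeds or a different k.

To show which samples got IFN-beta:

1. Keep either run and normalize the usages so that they sum to one in each cell, if they don't already.
2. Average the interferon usage across the cells in each sample.
3. Plot one point per sample, grouped by treatment, joining samples from the same donor if they're paired. The treated samples should sit well above the rest. If you want a p-value, use donors as the replicates, since cells from one sample aren't independent.

Note the seed and k for your methods, and pick the program out by its top genes in your plotting script, because program numbers can change between runs.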